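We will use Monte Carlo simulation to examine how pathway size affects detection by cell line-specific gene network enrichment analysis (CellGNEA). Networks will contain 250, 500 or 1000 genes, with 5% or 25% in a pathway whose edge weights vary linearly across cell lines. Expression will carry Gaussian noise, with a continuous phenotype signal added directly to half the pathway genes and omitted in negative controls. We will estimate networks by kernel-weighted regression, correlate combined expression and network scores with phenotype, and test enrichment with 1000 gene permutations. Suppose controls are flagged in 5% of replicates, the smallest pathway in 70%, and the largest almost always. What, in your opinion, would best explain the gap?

The gap is best explained by ordinary statistical power: larger pathways contain more genes carrying the phenotype signal.

The smallest pathway has 12 or 13 genes, of which about six receive the signal, whereas the largest has 250, of which 125 do. With only six, a few noisy scores can pull the enrichment statistic into the range of random gene sets. With 125, that noise largely averages out. The permutation null narrows roughly with the square root of set size, so a twentyfold larger pathway gains something like four- to fivefold in signal relative to noise. That readily accommodates a rise from 70% to almost certain detection.

Gene permutation can exaggerate significance when pathway genes are correlated, but the negative controls retain the network structure and are flagged only 5% of the time. Assuming a 0.05 threshold, this argues against network correlation driving the gap. Nor is better network estimation needed to explain it, since the signal is added directly to expression. The method simply has more evidence to pool in larger pathways.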